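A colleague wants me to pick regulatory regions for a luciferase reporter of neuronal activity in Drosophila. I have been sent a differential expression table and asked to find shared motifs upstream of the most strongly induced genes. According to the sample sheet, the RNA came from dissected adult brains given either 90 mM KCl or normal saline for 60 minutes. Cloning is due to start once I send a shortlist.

Ordinarily I would feed the top genes into a motif finder, but with these samples that could lead us to build a stress reporter. An hour is enough after optogenetic or thermogenetic firing. With KCl, the activity program develops later, so heat-shock genes and their promoter elements are likely to dominate this table.

I will look up hr38 and sr first. If they have risen only around twofold or less while chaperones lead the ranking, early collection is the likely explanation. No motif algorithm can recover genes that have yet to rise.

I will then request new brains, kept in 90 mM KCl for 90 minutes and lysed straight away, with NaCl lowered to balance the extra salt. We need both 90-minute saline controls and fresh dissections. Since the timing is only loosely established, a qPCR check at 60, 90 and 120 minutes is worthwhile before sequencing.

The motif search will use genes induced over matched saline in the new data. Many hits are specific to one stimulus, so I will shortlist only those that also respond to light-driven firing.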